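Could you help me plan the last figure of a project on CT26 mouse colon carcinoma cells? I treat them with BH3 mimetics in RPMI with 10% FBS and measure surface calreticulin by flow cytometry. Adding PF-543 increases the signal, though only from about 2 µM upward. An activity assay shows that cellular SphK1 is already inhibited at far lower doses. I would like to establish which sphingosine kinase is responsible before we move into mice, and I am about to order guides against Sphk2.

Repeat the titration in delipidated serum before committing to SphK2. Your FBS supplies sphingosine-1-phosphate (S1P), the product of both kinases, which can activate surface receptors and enter cells. Your cultures may therefore have plenty of S1P with SphK1 completely blocked. The activity assay cannot exclude this, nor would a drug-binding test, and a knockout could be masked in the same way.

1. Plate in complete medium for 24 hours, then rinse.
2. Give every treatment in 5% delipidated FBS, with a parallel set in 5% ordinary FBS, preferably from the same lot.
3. Find a submaximal stimulus for each medium, because lipid removal may sensitize the cells. For the delipidated set, try 0.25 µM ABT-263 plus 0.125 µM AZD-5991 and adjust for your mouse line.
4. Titrate PF-543 with and without that stimulus, co-treating for 20–24 hours. Your key dose is 100 nM. SphK2 is engaged at roughly 1.25–2.5 µM, so consider 5 µM nonselective.
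5. Within each medium, divide the calreticulin signal for stimulus plus inhibitor by that for stimulus alone.

If nanomolar PF-543 enhances the signal in delipidated serum, that supports SphK1 inhibition being sufficient there. If you still need micromolar doses, with SphK1 inhibition confirmed, pursue SphK2 or an off-target action.

Masking by S1P is plausible but unproven. The evidence comes from a single human line, and delipidation also removes other lipids and may alter free drug levels. Measure S1P in your ordinary medium and add that concentration back, bound to albumin. This should suppress the nanomolar effect if S1P is responsible.

Then confirm the isoform genetically in delipidated serum, for example by asking whether SphK1 overexpression lowers calreticulin. Avoid micromolar ABC294640 as a selective SphK2 control, since it engages SphK1 too. Finally, nanomolar efficacy in these cultures may not carry over to S1P-rich conditions in your mice.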